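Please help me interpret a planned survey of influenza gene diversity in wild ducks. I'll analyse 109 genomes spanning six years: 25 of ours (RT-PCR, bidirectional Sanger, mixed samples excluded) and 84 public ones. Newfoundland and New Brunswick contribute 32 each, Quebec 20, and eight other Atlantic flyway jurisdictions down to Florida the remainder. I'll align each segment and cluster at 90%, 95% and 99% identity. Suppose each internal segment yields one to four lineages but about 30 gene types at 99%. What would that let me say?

Following the sequences from duck to cluster, most steps lose diversity. Sampling misses rare viruses, excluding mixed samples drops coinfections, and Sanger consensus hides minor variants. Errors add very little, since a 1% difference requires roughly 9 to 23 changes in an internal segment, far beyond what bidirectional reads should introduce.

Pooling could raise the count by combining distinct but uniform local populations. However, eleven uniform jurisdictions would give only about eleven types, and 84 of your 109 genomes come from just three provinces. Reaching 30 requires variation within jurisdictions, either at once or across years. Migrating ducks also connect these sites, so the flyway is a sensible unit.

At clustering, ordinary drift can turn one type into several. At roughly 0.2 to 0.3% change per year, two descendants can differ by 1% within a few years, so your types needn't represent separate introductions.

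You could say that Atlantic flyway ducks, sampled mainly in eastern Canada, carried a few deep lineages per internal segment with substantial finer diversity, amounting to about 30 gene types over six years and probably more unsampled. That is a cumulative count, so tabulate types by place and year to show persistence and turnover, and compare their combinations across segments to assess reassortment.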